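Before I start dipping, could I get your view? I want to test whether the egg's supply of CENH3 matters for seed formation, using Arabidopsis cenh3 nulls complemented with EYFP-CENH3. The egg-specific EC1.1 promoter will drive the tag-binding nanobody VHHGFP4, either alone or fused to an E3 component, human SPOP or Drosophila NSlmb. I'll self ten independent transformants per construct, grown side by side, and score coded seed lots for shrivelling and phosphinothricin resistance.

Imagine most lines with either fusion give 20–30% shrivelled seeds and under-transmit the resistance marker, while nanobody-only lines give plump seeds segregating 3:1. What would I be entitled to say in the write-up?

Suppose we blamed CENH3 and were wrong. What would our controls have missed? The nanobody alone covers binding to the tag, but it cannot reveal damage caused by a foreign E3 component in the egg.

How likely is that damage? In the standard fusions, the nanobody replaces the native substrate-binding domain, removing the main route to unrelated targets. SPOP and NSlmb also recruit different cullins, CUL3 and CUL1. We would need both to cause similar incidental damage across independent lines, which is much less likely than both degrading their shared target. Putting the fusions into plants without EYFP-CENH3 would test this directly.

Now we check the numbers. With one insertion, half the eggs carry the construct, so 20–30% shrivelling implies that roughly 40–60% of those eggs yield defective seeds. If those seeds fail to germinate, resistance among survivors falls to about 2:1, which fits the under-transmission.

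We can therefore say that targeting EYFP-CENH3 for degradation in the egg impairs seed development with incomplete penetrance, supporting a role for the egg's CENH3 supply in normal seed formation. To state depletion as an observation, we would image EYFP in eggs, and to call the transmission defect specifically maternal, we would add reciprocal crosses. We can start dipping.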